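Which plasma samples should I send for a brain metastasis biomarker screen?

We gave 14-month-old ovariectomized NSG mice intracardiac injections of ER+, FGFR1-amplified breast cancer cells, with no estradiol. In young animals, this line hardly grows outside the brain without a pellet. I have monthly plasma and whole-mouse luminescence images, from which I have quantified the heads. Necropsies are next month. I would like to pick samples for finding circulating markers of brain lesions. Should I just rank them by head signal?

Best answer: Quantify the bodies first. Your line's estradiol requirement was measured in young hosts, and aged mice can develop extensive extracranial disease without supplementation, ovariectomy notwithstanding. Your supposed brain markers could come from tumors anywhere.

Draw a separate body region on every image and look for signal rising above tumor-free background. Check now that your humane endpoints cover systemic burden. At necropsy, examine organs ex vivo and confirm brain lesions in sections. Then compare samples with different brain burdens but similar body burdens. Few lines have been characterized this way, so let your own images decide.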